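How can a test work perfectly and still miss its target? Chemists detect galactose at the tip of a sugar chain by seeing whether an enzyme clips it off. In zebrafish eggs, some of that galactose sits on a second galactose, where a standard enzyme leaves it alone. The chain is scored as lacking it, although ordinary controls behave well.

Any test tuned to one version of a thing can report other versions as nothing.

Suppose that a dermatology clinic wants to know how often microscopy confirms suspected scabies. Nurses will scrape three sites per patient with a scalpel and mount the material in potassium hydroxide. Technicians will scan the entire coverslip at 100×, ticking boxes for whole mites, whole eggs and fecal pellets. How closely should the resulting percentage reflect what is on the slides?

Here too, a total depends on recognising a few set forms, so anything altered drops out. The checklist is the enzyme, and the resistant chains are mites sliced by the scalpel and shells emptied by hatching. Expect a low figure, however thorough the scan. Up to about a third of positive slides could be lost, though that estimate is thinly supported.

Unlike an enzyme, a reader can be taught. Scabies often shows only as fragments, so give mite pieces and eggshell pieces their own boxes. Use reference images to define detached legs, mouthparts, bristled body pieces, V-shaped split shells and boat-shaped halves. Then report positivity both with and without the two new categories.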